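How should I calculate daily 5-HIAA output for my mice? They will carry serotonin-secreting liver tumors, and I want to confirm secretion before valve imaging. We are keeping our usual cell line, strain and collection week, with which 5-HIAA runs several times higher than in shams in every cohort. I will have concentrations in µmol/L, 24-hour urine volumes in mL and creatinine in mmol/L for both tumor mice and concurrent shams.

Multiply concentration by volume. With your units, µmol/L × mL gives nmol, so the product is each mouse's output in nmol per day.

There are models in which that number would mislead you. In mice with liver tumors engineered to secrete serotonin, 5-HIAA can barely move even though urinary serotonin climbs and the right heart valves grow. Labs get different results on this, so each needs to check which marker separates its own groups. Your cohorts already answer that question, because 5-HIAA rises clearly and reproducibly under the very conditions you plan to use.

Small urine volumes are easily lost on the cage funnel, so also divide the 5-HIAA concentration by the creatinine concentration. This gives µmol per mmol of creatinine and does not depend on recovering every drop. Plot each animal, take logs of the ratios, and compare tumor mice with their concurrent shams using Welch's t-test. Back-transform the difference and its confidence interval to report a fold change. Go ahead with 5-HIAA as your secretion marker.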